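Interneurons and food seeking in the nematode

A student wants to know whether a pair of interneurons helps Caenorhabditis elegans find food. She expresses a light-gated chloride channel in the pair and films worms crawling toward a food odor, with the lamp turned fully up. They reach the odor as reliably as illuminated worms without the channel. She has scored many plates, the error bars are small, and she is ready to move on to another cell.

Her result is inconclusive. Optogenetic effects need not grow with brightness, and a behavioral change present in dim light can vanish at full power. Additional plates only sharpen the answer for the setting already used.

She should repeat the assay at 1, 5, 20 and 100 percent power, with equally illuminated genetic controls at each level. She should then subtract each control mean from its experimental mean, attach confidence intervals corrected for four comparisons, and confirm any effect in fresh worms. Until then, she can report only that none was detected at full power.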